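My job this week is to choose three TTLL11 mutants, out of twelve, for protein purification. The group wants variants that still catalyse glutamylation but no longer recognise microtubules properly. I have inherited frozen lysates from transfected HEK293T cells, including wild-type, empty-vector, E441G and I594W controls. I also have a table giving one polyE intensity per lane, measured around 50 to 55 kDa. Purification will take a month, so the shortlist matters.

One number per lane could hide exactly the mutants I want. That region includes an unidentified TTLL11 substrate between α- and β-tubulin, which stays glutamylated when microtubule binding fails. A good candidate could therefore look only mildly affected. Subtracting catalytically dead E441G would not rescue the table, because the extra signal requires active enzyme.

I will rerun the lysates on a gel that separates the tubulins, keeping the load in the linear range. I must mark α and β with their own antibodies, since counting down one band from α could land me on the unknown protein. Then I will measure the three bands separately, define R as β polyE over total tubulin, and rank comparably expressed variants by (R_mutant − R_empty)/(R_wild-type − R_empty).

My shortlist should have low β signal with the middle band preserved. Losing all three bands would instead suggest trouble with catalysis, folding or expression. The evidence for this pattern is only qualitative, so I will first check it in binding-defective I594W. The purified proteins will then test my interpretation.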